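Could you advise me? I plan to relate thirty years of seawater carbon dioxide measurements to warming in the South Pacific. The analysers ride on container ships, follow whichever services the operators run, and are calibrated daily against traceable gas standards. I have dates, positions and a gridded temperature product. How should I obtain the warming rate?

Analyser drift is the usual fear, but your daily standards cover that.

Look instead at your freely moving sampling positions. When these migrate across an uneven field, geography gets recorded as change. Blood-separating strips pose a similar problem: protein recovery is inexplicably higher near the red cells, so moving the cut changes the answer.

Your shipping lanes are the cut. Movement toward cooler water would understate warming, and the reverse would exaggerate it, so you could misassign the carbon dioxide trend.

For your ocean this is only a suspicion. In North Atlantic plankton recorder data, however, the bias can erase all the warming despite latitude and month adjustment, probably because routes move. Fit month, centred latitude and year to gridded temperatures at your sampled cells and months, and again to the entire regional grid. Use the regional rate only if the slopes agree closely, allowing for their intervals. Otherwise, confine your conclusions to the waters sampled.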